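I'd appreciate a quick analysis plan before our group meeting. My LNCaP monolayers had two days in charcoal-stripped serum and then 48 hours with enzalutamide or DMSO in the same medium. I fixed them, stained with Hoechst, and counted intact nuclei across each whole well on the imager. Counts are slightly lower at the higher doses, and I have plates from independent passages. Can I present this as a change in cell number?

Yes, analyse the counts as usual. Enzalutamide causes trouble in deprived monolayers when cell number is inferred from resazurin, because each cell can reduce more dye. You counted nuclei, so reducing activity never enters your measurement.

Average the replicate wells, divide each dose's count by the DMSO mean on the same plate, and plot the ratios with confidence intervals across passages. A small decline is plausible after 48 hours. If it holds across repeats, report fewer attached cells than vehicle, leaving any claim of death to a dedicated assay.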